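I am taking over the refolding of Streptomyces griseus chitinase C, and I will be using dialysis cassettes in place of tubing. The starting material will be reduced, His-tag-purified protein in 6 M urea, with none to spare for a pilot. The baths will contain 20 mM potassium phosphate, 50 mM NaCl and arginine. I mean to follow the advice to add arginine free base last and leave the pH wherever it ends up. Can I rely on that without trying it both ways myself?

Yes. The advice comes from hands-on experience with this very enzyme, dialysed out of urea into this same weak phosphate. A cassette changes the container, but my protein will meet the same solutions.

The temptation will come at the pH meter. The free base will push pH 8 phosphate to roughly 10–10.5, and I would ordinarily correct that. For this chitinase, though, the alkalinity is part of the protection, and I should expect aggregation if I take it away. So the acid goes back on the shelf before the arginine goes in.

My order of work will be as follows.

1. I will confirm that the bottle holds the free base, since the hydrochloride will not raise the pH, and I will make the urea solutions fresh.
2. For the first bath, I will bring the phosphate and salt to pH 8.0 and then add 3.48 g/L arginine, which is 20 mM. For the second, I will bring them to pH 7.4 and then add 8.71 g/L, which is 50 mM. I will write down the readings on either side of each addition and chill both baths.
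3. With the protein stirring on ice, I will dilute it 1:1 three times at 0.5 mL/min. The diluent is 20 mM Tris-HCl pH 8 with 0.3 M NaCl, containing 2 M urea the first time and 1 M the next two times.
4. I will add half a volume of first-bath buffer supplemented with 0.2 M arginine, aiming to load the cassettes at 0.2–0.5 mg/mL protein.
5. The cassettes will spend 16 hours in the first cold bath and 6–12 hours in the second.

If the next user wants milder conditions, the folded enzyme keeps near-native secondary structure in plain pH 8 phosphate. For the refold itself, I will commit the whole sample and mark both beakers "Do not adjust pH."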